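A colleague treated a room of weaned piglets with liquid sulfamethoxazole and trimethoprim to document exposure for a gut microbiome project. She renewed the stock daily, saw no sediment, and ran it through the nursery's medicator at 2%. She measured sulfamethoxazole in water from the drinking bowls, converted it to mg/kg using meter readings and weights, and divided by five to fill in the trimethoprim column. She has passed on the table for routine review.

The trimethoprim column is unsupported. The five-to-one ratio applies to the product as sold, whereas the piglets drank it after it had sat at fifty times drinking strength and passed through a pump and pipes. Along such a route, trimethoprim can drop to a few percent of target while the sulfonamide comes through well. The column could therefore be more than ten times too high. An absence of sediment is no reassurance, because the shortfall can precede any deposit.

If suitably stored bowl samples remain, assay them for trimethoprim. Multiply each concentration in mg/L by the litres drunk per kilogram in its interval, and add these up for each day. Otherwise, replace the column with "not determined", footnote the nominal dose, and warn that actual intake may have been much smaller. Losses are too poorly characterised across products to estimate hers.

For the next batch, measure both compounds in the stock and several bowls, before renewal and about 1, 4, 8 and 12 hours after it. Until then, she should not attribute microbiome changes to the combination.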